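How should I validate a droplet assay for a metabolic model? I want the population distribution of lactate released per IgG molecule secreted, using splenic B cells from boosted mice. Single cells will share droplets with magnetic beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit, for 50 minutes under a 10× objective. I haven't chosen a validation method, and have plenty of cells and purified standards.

Best answer: Start from the fact that two detection chemistries will be shut in with something alive. Standards show whether reagents tolerate each other, but miss any interference that a cell has to take part in. When only some cells take part, the ones left measurable may be unrepresentative.

Your combination has this problem. Cells alone or kit alone leave the dye essentially stable, but together they can destroy its fluorescence across the droplet, seemingly by oxidation. Excluding those droplets shifts the sample toward lower lactate and, less certainly, higher IgG. Both shifts would make antibody look metabolically cheaper than it is.

Validate on live cells, since you need to know how many have unmeasurable IgG. Split your most activated sample between kit-free and complete droplets, and image every ten minutes. Calculate whole-droplet loss as 100 × (first intensity − lowest later intensity) / first intensity. Flag anything above the median plus three standard deviations of occupied, kit-free droplets.

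Add a diagnostic run with 10 mM N-acetylcysteine, as a 30-minute pretreatment and in the droplets, which should return flagging to baseline. Keep that run out of the model, since the scavenger may alter lactate results. Report the flagged fraction, and if it's large, state that your paired values describe only the non-fading cells.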